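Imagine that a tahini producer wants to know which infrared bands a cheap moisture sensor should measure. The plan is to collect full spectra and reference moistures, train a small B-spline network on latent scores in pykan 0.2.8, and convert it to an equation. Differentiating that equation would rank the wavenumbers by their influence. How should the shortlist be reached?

Absorbances x vary together with composition, so we compress them into scores tₖ = Σⱼ wₖⱼxⱼ. The network learns n(t), and conversion substitutes elementary functions to give e(t). The sensitivity to band j is therefore Σₖ (∂e/∂tₖ)wₖⱼ.

This depends on e, which a reproducible network score does not secure. For tahini, identical runs at one seed can yield superb or worthless equations, so a single ranking may describe a failed conversion.

For reference moisture y, write e − y = (n − y) + (e − n). The network's score covers only the first term. Squaring and summing the second, scaling by the network's variation and subtracting from one gives fidelity, 1 − Σ(e − n)²/Σ(n − mean(n))².

Because that term can change between runs, sample it at ten seeds, with about six repeats at three, including the one reported. Store every equation, and report failures and the two spreads separately. Drop those with validation fidelity below 0.5, choose on validation accuracy and fidelity, and only then test. Differentiate that stored equation to draw up the shortlist.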